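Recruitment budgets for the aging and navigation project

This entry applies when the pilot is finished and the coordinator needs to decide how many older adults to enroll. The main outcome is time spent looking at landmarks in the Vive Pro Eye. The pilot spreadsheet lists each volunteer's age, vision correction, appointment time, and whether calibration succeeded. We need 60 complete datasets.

Budgeting from raw pilot failures can overstate attrition, because many glasses wearers may only need refitting.

1. Recall those who failed, and warm the headset, since fog disrupts tracking.
2. Fold its rubber flaps down while fitting. Glasses can press them over the infrared illuminators without blocking the view.
3. Recalibrate with glasses on. This usually works, but the recovery rate is unknown, so measure yours.
4. Check gaze against known targets, because glasses still reduce accuracy and precision.
5. Only then divide 60 by the fraction of all pilot volunteers with usable data.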